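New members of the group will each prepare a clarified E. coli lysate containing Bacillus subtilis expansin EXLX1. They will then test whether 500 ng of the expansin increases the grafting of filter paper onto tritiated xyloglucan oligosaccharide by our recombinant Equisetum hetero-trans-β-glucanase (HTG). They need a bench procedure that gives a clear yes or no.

1. Adjust the succinate until a scaled-up mock reaction, including its phosphate, reads pH 4.5. Expansin helps most there and moderately at 6–6.8. Avoid HTG's optimum of 5.5, where an unexplained dip can make sound expansin seem useless.
2. Wet 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline containing 500 ng of expansin or matched empty-vector lysate. Plain buffer would leave lysate effects uncontrolled. Prepare triplicates, including inactive-HTG blanks.
3. Add 10 µl containing HTG, 1 kBq of labelled oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin. Every tube needs albumin to control for general protein effects.
4. Seal for 24 hours at 22°C, staying within HTG's linear range, then stop with 30% formic acid.
5. Remove ungrafted label with 6 M NaOH for 12 hours at 20°C, then one hour at 100°C. Hot alkali demands resistant vessels and face protection. Rinse overnight in running water.
6. Scintillation-count, subtract blanks, and divide expansin counts by control counts. Record a yes when the ratio is reproducibly above 1.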